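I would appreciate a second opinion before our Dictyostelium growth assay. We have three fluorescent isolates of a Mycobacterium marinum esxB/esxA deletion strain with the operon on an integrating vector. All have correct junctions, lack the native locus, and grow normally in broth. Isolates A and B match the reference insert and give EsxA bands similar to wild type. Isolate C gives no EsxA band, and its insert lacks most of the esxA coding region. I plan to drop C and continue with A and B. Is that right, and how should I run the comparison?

Yes, drop C. An empty EsxA lane is a poor reason to reject a clone when its genes are intact, because an amount too small to detect may still support growth in amoebae. C has lost most of esxA and has no native copy, so it has no source of even a trace of intact protein. Its blank lane means what it seems to mean, and you should expect it to grow like the mutant.

Carry on with the standard comparison.

1. Record that C was excluded for a defective insert. It needs no longer exposures or trial infections.

2. Commit to A and B now, and report both however they perform. Keep the present blot as a record of EsxA production. If you want a full description of expression, probe lysates and filtrates for both EsxA and EsxB.

3. Choose the analysis time before you start. The 72-hour reading is a reasonable choice.

4. Infect Dictyostelium with A, B, wild type, and the deletion mutant in parallel. Confirm that starting loads are similar, so that unequal infection is not mistaken for a difference in growth.

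5. Record bacterial fluorescence for about 72 hours at 25°C, and divide each curve by its starting value. Perform at least three independent experiments.

6. Within each experiment, use the fold changes at your chosen time to calculate (complement − mutant)/(wild type − mutant). A score of zero is no rescue, and one is complete rescue. Estimate uncertainty from the spread between experiments.

7. Accept each isolate if it reliably grows better than the mutant and comes close to wild type, as I would expect for both.

Should either fall short, examine the envelope lipid PDIM by thin-layer chromatography. Normal hemolysis would not rule out its loss. Finally, keep your conclusion to intracellular growth, and measure secretion or vacuole damage directly if your argument relies on them.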